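How can an organism surrounded by food be undersupplied? Fly larvae leave yeast paste containing Erwinia bacteria if it rests on nutrient agar, but remain if it rests on plain agar. The bacteria probably need fresh nutrients, which the yeast doesn't provide, to make repellents. In general, one conspicuous food can distract us from a second requirement.

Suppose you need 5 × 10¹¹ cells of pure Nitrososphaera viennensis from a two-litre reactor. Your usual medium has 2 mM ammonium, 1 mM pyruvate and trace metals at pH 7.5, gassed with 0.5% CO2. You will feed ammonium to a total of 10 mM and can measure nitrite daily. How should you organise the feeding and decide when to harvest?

A recipe built for light demand is about to face heavy demand. Whatever is consumed without being replaced will eventually cap output, making the organism seem less capable than it is.

| Role | Larval assay | Reactor |
|---|---|---|
| Conspicuous food | Yeast | Ammonium |
| Probable shortage | Fresh nutrients | Pyruvate |
| Output lost | Repellent | New cells |
| False reassurance | Bacteria remain alive | Nitrite keeps rising |

Feeding ammonium alone would probably leave you short of cells while nitrite indicated success. The match is imperfect, because pyruvate serves as a peroxide scavenger and is spent as oxidation proceeds. General enrichment is therefore no substitute for dosing it in proportion.

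Keep pyruvate at no less than half the cumulative molar ammonium. Add 1 mM with every 2 mM feed, reaching 5 mM overall. Count cells late in the run, and recheck the ratio if they flatten while nitrite rises. Harvest when the count exceeds 2.5 × 10⁸ per mL by enough to cover recovery losses.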